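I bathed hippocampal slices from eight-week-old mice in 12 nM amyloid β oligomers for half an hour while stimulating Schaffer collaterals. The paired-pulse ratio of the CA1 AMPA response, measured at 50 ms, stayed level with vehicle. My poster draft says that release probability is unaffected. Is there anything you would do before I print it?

Change the claim to "altered release is not excluded," and compare FM1-43 unloading between oligomer and vehicle slices. Low doses can boost release and higher ones can depress it, and imaging detects either without involving receptors. Resting AMPA receptor desensitization might hide a boost from your ratio, although this is unreplicated and labs dispute whether desensitization ordinarily lowers it. Check your preparation by repeating the recordings with 100 µM cyclothiazide in both groups to block desensitization, alongside time-matched slices without it to reveal the drug's own effect. Give imaging the greater weight.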